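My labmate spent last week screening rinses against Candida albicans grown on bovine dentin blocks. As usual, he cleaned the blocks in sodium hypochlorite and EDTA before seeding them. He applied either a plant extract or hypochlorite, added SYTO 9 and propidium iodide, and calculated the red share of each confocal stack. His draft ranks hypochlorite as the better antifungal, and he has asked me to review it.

These stacks record dye wherever it lodges, whether in yeast or in dentin. Hypochlorite erosion, aggravated by EDTA, can turn cell-free dentin red, fading inward like a fungicidal effect. His cleaning exposed every block, and one treatment added further damage, so the ranking is uncertain. I recommend repeating without hypochlorite cleaning and imaging unseeded blocks after each full treatment, at matched settings and depths. That check matters because reports of the effect are few. Unless yeast can be clearly separated from background, he should rank the rinses by colony counts.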